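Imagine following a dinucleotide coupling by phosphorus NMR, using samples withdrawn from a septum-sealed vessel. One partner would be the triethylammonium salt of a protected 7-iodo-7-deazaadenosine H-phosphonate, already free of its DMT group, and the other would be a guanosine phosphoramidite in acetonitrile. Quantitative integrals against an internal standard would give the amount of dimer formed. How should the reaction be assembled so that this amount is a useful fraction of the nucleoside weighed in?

Put the salt through dichloroacetic acid and pyridine, dry it, and only then add the amidite. The reasoning starts from what produces the dimer signal.

Let n be the moles of H-phosphonate charged and d the moles of dimer calculated from the integrals. The yield is d/n. Solution NMR sees only dissolved material, so solid starting salt counts toward n while giving no sharp signal. To contribute to d, a molecule must meet activated amidite in solution before water consumes that amidite.

A good yield thus requires dissolution, activation and dryness. The obvious setup, untreated salt plus pyridinium trifluoroacetate, attends to activation. Yet this salt is poorly soluble in acetonitrile, and d/n stays low even with additional activator or with ethylthiotetrazole.

Acid, pyridine and evaporation together give a more soluble material that couples usefully on its own. Improved dissolution is the likeliest cause, and the pyridinium dichloroacetate left behind presumably supplies activation, although removal of carried-over base and water could also account for the result. It follows that a co-solvent, which addresses dissolution alone, is no dependable substitute. None of these requirements involves a DMT group, so its absence is no reason to omit the treatment.

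Scale everything to n.

1. Charge the salt with dichloromethane at 12 mL per mmol, 10n of water, and about 9n of dichloroacetic acid as a 6% dichloromethane solution. Stir for 10 minutes.
2. Introduce about 18n of pyridine and evaporate. Evaporate three more times from anhydrous acetonitrile.
3. Without washing, redissolve at about 0.4 M in anhydrous acetonitrile, checking by eye that no solid remains.
4. Introduce 1.3n of amidite in the same dry solvent, diluting the H-phosphonate to about 0.1 M. Allow 10 minutes at room temperature, adding no activator.
5. Oxidize for 30 minutes with 3n of tert-butyl hydroperoxide, then withdraw a sample and integrate to obtain d/n.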